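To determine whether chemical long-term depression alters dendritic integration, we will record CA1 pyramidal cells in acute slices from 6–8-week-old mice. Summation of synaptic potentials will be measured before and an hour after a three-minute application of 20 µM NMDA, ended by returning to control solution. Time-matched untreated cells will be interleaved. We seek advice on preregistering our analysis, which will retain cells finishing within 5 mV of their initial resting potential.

Review: Drift over a long recording would be most reviewers' objection, and the time-matched cells answer it.

My concern is an inclusion rule applied after a stimulus that has no firm endpoint. A slowly departing drug can keep a self-reinforcing response alive in some cells. A rule that looks like neutral quality control then filters the treated group by susceptibility, while leaving controls unfiltered in that respect.

With your preparation and dose, washout alone can leave neurons irreversibly depolarized. The probable explanation is that NMDA remains in the slice while depolarization keeps magnesium from blocking its receptors. Your 5 mV criterion would remove precisely those neurons. A difference in average summation could therefore reflect which cells remained, and preregistration would do nothing to correct that.

Please revise the treatment before fixing the analysis. Prepare the bath solution with 1.3 mM magnesium and 1 mM ascorbate, and follow NMDA directly with five minutes of 100 µM APV to block the receptors. Match line delays, because an early antagonist can prevent induction. With correct timing, expect transient depolarization, recovery to near baseline, and synaptic currents about 30% smaller at an hour. These settings are workable, though not proven optimal. Give the interleaved controls the APV step too, and commit to reporting how many cells fail to repolarize in each group.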